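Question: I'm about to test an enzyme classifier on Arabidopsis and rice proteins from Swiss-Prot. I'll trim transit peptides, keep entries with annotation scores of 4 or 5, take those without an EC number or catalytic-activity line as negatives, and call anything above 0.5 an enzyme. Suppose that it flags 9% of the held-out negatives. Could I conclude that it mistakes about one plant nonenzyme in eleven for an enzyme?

Best answer: Your negatives qualify by having two fields left blank. Any group chosen that way mixes things that lack a property with things whose property was written down elsewhere, or never written down. A detector that finds the latter is marked wrong for being right.

Here, a rice protein whose activity appears only as a Gene Ontology term would count against your model. The 9% could therefore be too high, and you might blame the classifier for faults in the labels.

Lacking EC and catalytic-activity annotations doesn't establish that a protein is a nonenzyme, even at score 5, which only measures how much annotation exists. Among comparable microbial entries, roughly 5–16% carry other evidence of catalysis. I'd suspect the problem in plants too, but you'll have to measure its size.

Collect names, families, Gene Ontology terms and cautions for every negative. With predictions hidden, screen for inhibitors, pseudoenzymes and noncatalytic subunits. Then grade each entry as enzyme (explicit catalytic annotation), likely enzyme (name or family evidence), nonenzyme (a recognised noncatalytic role and no catalytic evidence) or uncertain. Compare mean probability and fraction flagged across grades. Enrichment in the first two would suggest that mislabels contribute to your 9%, while calls on supported nonenzymes are probably real mistakes.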